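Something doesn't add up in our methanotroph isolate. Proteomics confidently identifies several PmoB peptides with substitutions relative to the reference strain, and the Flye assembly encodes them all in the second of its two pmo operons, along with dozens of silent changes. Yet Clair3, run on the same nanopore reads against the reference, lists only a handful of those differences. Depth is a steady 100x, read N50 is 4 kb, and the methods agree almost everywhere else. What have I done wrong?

Probably nothing: this looks like reads mapping to the wrong pmo copy. In a variant-dense repeat, they can dilute the true allele until Clair3 misses it, even while calling its neighbours. With the peptides independently supporting Flye, I'd trust the assembly.

A pmoCAB operon is about 3 kb, so many of your reads will have little or no unique flanking sequence. If the reference copies are nearly identical, those reads get placed arbitrarily with low mapping quality, and Clair3 ignores reads below MAPQ 5 by default. Total depth can still look perfectly steady as the copies exchange reads.

Open both operons in IGV and check which pattern you have:

- Differences at intermediate frequency suggest mismapping, especially if one allele matches the other copy or many reads have MAPQ 0.
- Clear differences in nearly all confidently mapped reads point to the caller or its filters. Check the unfiltered VCF for LowQual calls, and note that --haploid_precise drops sites that look heterozygous.
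- Reads clipped at a common position suggest that the operon has a different context in your isolate.

In each case, take the differences for both pmo copies from the assembly, aligning each operon plus about 5 kb of flank to its reference counterpart with nucmer or minimap2. Lowering the MAPQ cutoff would only mix the copies. Medaka, with the model matching your basecaller, may recover the calls, though that isn't assured. Most other callers are likely to share Clair3's blind spot.

To confirm that the changes belong to copy two, map back to the assembly, count the reads anchored in unique flanks and check that any mixtures disappear among them. If too few span it, amplify each copy with flanking primers and sequence the products.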